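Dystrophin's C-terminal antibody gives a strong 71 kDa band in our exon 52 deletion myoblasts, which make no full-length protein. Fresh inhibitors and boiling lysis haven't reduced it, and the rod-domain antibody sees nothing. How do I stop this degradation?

This is almost certainly Dp71, a normal short dystrophin isoform, so there is no degradation to stop. It is transcribed from its own promoter in intron 62, well downstream of your deletion, and is expressed in proliferating myoblasts. It contains the C-terminus but lacks the rod domain, which explains both antibody results and why inhibitors and boiling changed nothing.

The quickest check is to run wild-type myoblasts alongside, where you should see the same band. For firmer evidence, do RT-PCR with a forward primer in the unique Dp71 first exon and a reverse primer in a shared downstream exon. An siRNA against the shared 3′ region should also reduce the band. If it persists despite good RNA knockdown, suspect cross-reactivity and try a second C-terminal antibody. A doublet would be unsurprising because Dp71 is alternatively spliced.

If you are aiming to measure restored dystrophin, differentiate the cells for about five to seven days, since even healthy myoblasts make little full-length protein. Run 25 to 50 µg on a 3 to 8% Tris-acetate gel, wet transfer overnight in the cold, and include wild-type myotubes as a positive control.

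Use the rod-domain antibody for restoration experiments, particularly immunostaining, where Dp71 could give a misleading C-terminal signal. Just check that its epitope lies outside the deletion and any exons you plan to skip.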